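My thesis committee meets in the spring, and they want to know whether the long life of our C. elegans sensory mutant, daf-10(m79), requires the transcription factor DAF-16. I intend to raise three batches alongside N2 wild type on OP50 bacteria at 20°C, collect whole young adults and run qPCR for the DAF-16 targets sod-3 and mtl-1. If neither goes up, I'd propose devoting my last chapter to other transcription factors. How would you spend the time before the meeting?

Cross the null allele daf-16(mu86) into your mutant now. Then run lifespans on N2, daf-10, daf-16 and the double together, in independent repeats.

Calculate the percentage by which daf-10 outlives N2, and the percentage by which the double outlives daf-16 alone. A smaller second figure means partial dependence on DAF-16, and no remaining gain means complete dependence. Only an unchanged gain would justify dropping it.

Expect to lose most of the gain. In daf-10(m79) at 20°C, the bulk of the extra lifespan requires DAF-16, although sod-3 and mtl-1 mRNAs do not increase in whole young adults. Your qPCR would therefore steer the chapter away from a factor these worms need. If you run it anyway, include a daf-2 insulin receptor mutant, which induces both genes, to show that the assay works.

The student writes back, "What keeps the two genes from going up, and would the answer change your plan?"

That is still an open question. DAF-16 could be acting more strongly on other targets, or basal, local or later activity could be enough. Deleting the gene tests the requirement in every case, so set up the cross this week.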